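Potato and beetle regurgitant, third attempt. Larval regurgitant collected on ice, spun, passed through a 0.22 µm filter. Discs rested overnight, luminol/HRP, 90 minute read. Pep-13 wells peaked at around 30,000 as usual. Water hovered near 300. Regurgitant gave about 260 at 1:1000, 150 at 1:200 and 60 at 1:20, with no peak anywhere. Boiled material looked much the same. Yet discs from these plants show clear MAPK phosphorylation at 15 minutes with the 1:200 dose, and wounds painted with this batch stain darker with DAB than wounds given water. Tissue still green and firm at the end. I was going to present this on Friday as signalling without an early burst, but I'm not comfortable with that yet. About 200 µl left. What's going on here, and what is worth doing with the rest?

Your regurgitant is most likely suppressing the luminol readout. Counts fall further below water as the dose rises, whereas a simple lack of response would leave them near 300. A burst could be hidden, which would fit the MAPK and DAB results. Since boiling didn't help, I'd suspect small molecules that quench the light, perhaps antioxidants, phenolics or pigment, ahead of catalase. Spinning and sterile filtering leave these in, and dilution weakens the elicitor too. True suppression of the plant's burst is possible but less likely.

Before Friday, run disc-free wells with luminol/HRP and about 10 µM peroxide, plus water or regurgitant at your three dilutions. Take a background reading to subtract, then add the peroxide and read immediately. On the same plate, give discs Pep-13 with and without 1:200 regurgitant. At 100 µl per well, triplicate chemistry wells and eight co-treated discs will use about 21 µl.

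If the peroxide signal drops with dose, you have shown assay interference. If it holds but the Pep-13 burst shrinks, the regurgitant is probably acting on the tissue. If both hold, an absent burst at 1:200 becomes much more credible.

If it interferes, dialyse about 80 µl of unboiled material in a 3.5 kDa microdialysis cup against cold water overnight, with several changes. Apply the retained fraction at about 1:100, allowing for any volume gain, and read for five hours alongside water controls. This can unmask a burst with caterpillar secretions on rice, but may not with your beetle, so retest for quenching and MAPK activity. Freeze the remaining regurgitant in aliquots at minus 80 °C. If activity is lost, the elicitor may be small too, so split an aliquot on a small spin desalting column or 3 kDa filter and test both size fractions. Should activity and quenching stay together, try DAB on rested discs during the first hour, with catalase and disc-free regurgitant controls, since oral secretions can make their own peroxide. Amplex Red also depends on peroxidase, so it may suffer the same interference.

For Friday, I'd say that regurgitant activates MAPKs and increases DAB staining at wounds, while early ROS remains unresolved because it lowers the luminol signal.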